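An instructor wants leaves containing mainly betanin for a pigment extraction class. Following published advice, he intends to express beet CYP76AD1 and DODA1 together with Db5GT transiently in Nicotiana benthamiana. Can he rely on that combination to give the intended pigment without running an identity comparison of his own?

Question 1: What would happen without Db5GT?

He would get far less betacyanin, mostly gomphrenin I. Db5GT supplies the 5-O-glucosylation that makes betanin.

Question 2: When would he need standards?

He would need both to name the product of leaves lacking Db5GT. The isomers share m/z 551.1 and a 538 nm maximum, so they are distinguished by retention time.

Question 3: Can he skip that comparison here?

Yes. In these leaves, the three genes give betanin as the main betacyanin, and usually the only one. He should proceed as planned.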